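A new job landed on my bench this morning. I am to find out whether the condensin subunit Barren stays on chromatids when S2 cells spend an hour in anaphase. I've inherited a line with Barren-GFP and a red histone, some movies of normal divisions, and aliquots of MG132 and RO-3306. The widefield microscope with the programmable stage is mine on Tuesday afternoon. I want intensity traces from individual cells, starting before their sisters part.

MG132 needs something like 30–60 minutes to take effect in S2 cells. Slow uptake might explain that, though it hasn't been tested. If I dosed on seeing separation, as people can with human RPE1 cells, cyclin B would be gone before the proteasome stopped, and I'd film nuclei reforming. I can't spot an anaphase half an hour in advance either. I need to dose a crowd and let the movies tell me which cells had the right timing.

I'll start in plain medium and save as many metaphase positions as fit into a five-minute loop. I mustn't hunt for cells on the verge of dividing, since they will outrun the drug. After one baseline loop, I'll bring the dish to 20 µM MG132, write down the time and leave it on.

Then I'll follow everything for an hour or more, subtracting the dosing time from each onset time. My keepers are those that come out at about 30–60 minutes. The first cells will probably divide normally, which is no reason to discard the aliquot. Others will stick in metaphase for good. I can image the keepers faster, and I need at least two hours after dosing to capture an hour of arrest.

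I can't promise a yield, and the window comes from only a few cells at one concentration. On Tuesday I'll plot outcome against lead time to see where mine falls.

To call a cell arrested, I want chromatids apart and condensed, with no new nuclei, long after untreated cells finish. In a spare dish, 10 µM RO-3306 after 30–60 minutes of arrest should force exit almost at once. If I can borrow a tagged cyclin B line, I'll also look for lingering centrosomal signal.

Finally, I'll score entire movies, because arrested cells can drift back into something resembling metaphase. Any midzone measurements must stop before that. Cdk1 remains active in these cells, so I'll interpret the Barren traces alongside untreated anaphases.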